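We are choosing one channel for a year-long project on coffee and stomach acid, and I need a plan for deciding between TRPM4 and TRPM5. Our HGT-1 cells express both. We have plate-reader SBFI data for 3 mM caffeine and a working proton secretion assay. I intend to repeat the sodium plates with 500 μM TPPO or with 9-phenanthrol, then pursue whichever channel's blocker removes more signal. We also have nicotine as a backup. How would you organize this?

The detail that stands out is 500 μM TPPO in an HGT-1 sodium assay. That dose alone lifts the SBFI signal about as much as your caffeine, and together they give roughly double the response. You could end up discarding TRPM5 even though silencing it removes most of caffeine's effect. Your other compounds cannot settle the choice either. Nicotine lowers resting sodium, while 9-phenanthrol overlaps SBFI's spectrum and washes out incompletely. Base the decision on knockdown.

1. Silence TRPM4 and TRPM5 separately, with mock and non-targeting controls. Verify by qPCR. Losing about half the transcript can be enough.
2. Give each group vehicle and caffeine. The rise is only a few percent, so use six wells per condition in at least four independent experiments.
3. Read every five minutes with 340/380 nm excitation and 500 nm emission. From the 30-minute ratios, calculate response = R(caffeine)/R(vehicle) − 1.
4. Calculate inhibition = 1 − response(knockdown)/response(control). A reproducible reduction supports involvement, and both channels may qualify.
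5. Confirm that the rise vanishes in sodium-free buffer and is absent with histamine. Add elemental mass spectrometry if possible, since fluorescence percentages are not concentration changes.
6. If you still want a blocker, titrate it alone to seek a dose that leaves the baseline steady. Run vehicle, caffeine, blocker and both, comparing combination minus blocker with caffeine minus vehicle. If every dose shifts the baseline, trust knockdown, because subtraction may not uncover inhibition. An effect that survives knockdown suggests another target.
7. Measure proton secretion in each knockdown before choosing. Expect a smaller loss than for sodium, around a third or less.

The TPPO warning rests on one line at one high dose, and its mechanism is unproven. TRPM5 blockers can still reduce proton secretion in these cells, so give that assay its own blocker-only controls.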